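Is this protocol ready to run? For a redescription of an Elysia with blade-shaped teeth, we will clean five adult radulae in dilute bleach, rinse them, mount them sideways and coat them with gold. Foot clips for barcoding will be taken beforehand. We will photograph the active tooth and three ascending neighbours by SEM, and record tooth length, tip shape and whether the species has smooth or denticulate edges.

Best answer: Many people would worry about bleach destroying the DNA, but your foot clips will already be safely out of the way.

I am more concerned that a short run of adjacent structures has to speak for a whole row. Such a sample can prove that a feature exists, but its silence says little about the rest, so mistakes run toward absence and uniformity. Your four teeth would be about a quarter of a radula of 15 to 18. You might publish "smooth" for a species that makes denticles, and someone finding them later could think they had a new one.

Smooth and denticulate teeth can coexist in an Elysia radula, and a retired tooth may show denticles that the active tooth lacks. The evidence is limited and the reason unknown, but it justifies extending your imaging.

Expose both limbs, take an overview, and number outward from the active tooth. Photograph the full edge of each mature tooth you can reach, right through the descending limb, even if the first few agree. Tilt before accepting smoothness, and mark dirty, hidden or broken edges unscorable. Report denticulate over scorable teeth for each limb of each animal. If both states appear, write "smooth or finely denticulate within one radula", figure both with their positions, and support the diagnosis with other characters.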